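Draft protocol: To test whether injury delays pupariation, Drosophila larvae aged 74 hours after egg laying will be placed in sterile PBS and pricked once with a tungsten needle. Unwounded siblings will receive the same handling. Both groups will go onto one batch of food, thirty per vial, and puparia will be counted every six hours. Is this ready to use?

Comments: Crowding can shift developmental timing, but your vials start with matched food and numbers.

My concern is that you breach a pressurized animal and assume that only its wall is hurt. Internal pressure can push organs through such an opening, and in PBS these larvae regularly expel gut and fat body. You would lose animals, and might credit a small wound with a delay caused by damage to the organs that support growth. Bench experience shows that mineral oil keeps the organs inside, although nobody knows why. Please revise as follows.

1. Put 50 µL of mineral oil on about eight stacked parafilm sheets, and submerge the larvae.
2. Puncture laterally in abdominal segment 7 or 8.
3. Keep all larvae, controls included, in oil on ice for ten minutes.
4. Discard any with protruding tissue, and move equal numbers to food.
5. Pilot this first, counting protrusions after the hold and survivors the next day.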